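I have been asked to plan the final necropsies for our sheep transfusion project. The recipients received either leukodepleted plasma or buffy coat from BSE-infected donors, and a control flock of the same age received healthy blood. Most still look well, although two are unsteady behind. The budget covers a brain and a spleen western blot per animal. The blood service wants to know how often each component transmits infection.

What would two negative blots prove? Mice given such blood intravenously can have abnormal prion protein (PrP) visible only by spinal cord immunohistochemistry, even when old and apparently healthy. Others develop transmissible disease without detectable abnormal PrP. These forms are relatively commoner after plasma, so blots could make that component look misleadingly safe. I don't know whether sheep behave likewise, and I can only check if I keep the cords.

I'll record gait first. From every sheep, including controls, I'll fix and freeze brain with brainstem and spleen, and remove the whole cord with dorsal roots. Most cord goes into fixative, covering cervical, thoracic and lumbar levels, because lesions can be segmental.

All fixed tissues get PrP immunohistochemistry, and brain and cord get blind vacuolation scoring against the controls. A positive blot or specific deposit anywhere means infected. Unexplained signs or excess lesions alone mean suspected, so my two unsteady sheep cannot simply be called negative.

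I'll report each component's rate for blot-positive, all infected, and infected plus suspected animals. The budget needs to include histology.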